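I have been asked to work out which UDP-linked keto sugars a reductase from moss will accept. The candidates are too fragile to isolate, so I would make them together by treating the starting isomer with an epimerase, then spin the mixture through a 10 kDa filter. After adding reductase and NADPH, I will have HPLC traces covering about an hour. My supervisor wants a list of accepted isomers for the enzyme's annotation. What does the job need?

Ordinarily I would list every peak that shrinks, but that could turn one substrate into several. With one *Campylobacter jejuni* epimerase and its GDP-linked sugars, consuming one epimer can pull the others down even after ultrafiltration. Leftover epimerase is the likely explanation, though untested, and spontaneous change or activity in the reductase preparation could also do it. Whether my moss system behaves this way is something to check.

So my list has to rest on products. I will sample within five minutes and onward, watching for several peaks falling while just one product rises. A parallel tube without reductase will let me compare products, NADPH use and free UDP, since products can hide under starting peaks and sugars can decay.

I also need a reaction that never meets epimerase, because the starting isomer may itself be accepted. Products found only in the full mixture implicate the other epimers without saying which. To narrow that down, I will seek product configurations and, if available, use a more selective epimerase briefly.

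Only isomers I can tie to a product go on my list.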